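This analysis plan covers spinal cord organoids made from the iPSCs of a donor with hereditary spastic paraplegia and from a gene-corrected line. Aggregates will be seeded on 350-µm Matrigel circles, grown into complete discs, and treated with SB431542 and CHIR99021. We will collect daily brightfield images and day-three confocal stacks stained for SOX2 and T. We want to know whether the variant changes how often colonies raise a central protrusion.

The induction schedule will be amended before work begins. Complete discs mostly become domes, so both lines could fail to protrude for reasons unrelated to genotype.

We will feed the morning after seeding and measure coverage that afternoon as cell-covered area divided by island area. Induction will start when most islands are at least about half covered and still show bare matrix. Full cultures will be reseeded with fewer cells. Both lines will receive 10 µM SB431542 and 3 µM CHIR99021 for three days, renewed daily.

The primary outcome will be the fraction of colonies whose confocal side view shows a localized protrusion above a flat base. A dome spanning the colony will count as negative. Genotypes will be compared at matched starting coverage.

Marker patterning will be reported separately. Crowded colonies usually retain a SOX2-positive center and T-positive edge, so staining cannot verify that density was suitable.

Because the density evidence is qualitative and mainly from one line, we will first check protrusion frequency and height in each line at roughly 50%, 70%, 90% and full coverage.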